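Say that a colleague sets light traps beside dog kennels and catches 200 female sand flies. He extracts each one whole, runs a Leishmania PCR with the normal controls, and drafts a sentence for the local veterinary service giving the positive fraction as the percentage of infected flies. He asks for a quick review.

Those extracts contain the gut and whatever each fly last drank. In blood feeders, PCR can pick up parasites that were only ingested, so his percentage may overstate infection. In the next catch, he should record visible blood and test heads and abdomens separately. If positives cluster in fed abdomens, the first thing to try is excluding fed females. Leishmania develops in the gut, so showing establishment calls for fresh gut dissections. For now, he should change his sentence to say that Leishmania DNA was detected in whole flies.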